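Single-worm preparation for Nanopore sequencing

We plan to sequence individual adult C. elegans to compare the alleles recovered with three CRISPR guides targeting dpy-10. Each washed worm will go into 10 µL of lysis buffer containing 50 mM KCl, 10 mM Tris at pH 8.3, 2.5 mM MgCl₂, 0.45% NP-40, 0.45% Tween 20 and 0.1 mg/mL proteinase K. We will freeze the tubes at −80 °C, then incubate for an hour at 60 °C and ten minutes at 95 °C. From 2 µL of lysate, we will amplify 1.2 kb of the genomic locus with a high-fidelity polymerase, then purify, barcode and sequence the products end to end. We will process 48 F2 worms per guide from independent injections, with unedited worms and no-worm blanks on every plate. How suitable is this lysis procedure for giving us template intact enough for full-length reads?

The molecules going through the pore will be PCR products, so the lysate only has to supply enough copies with an unbroken 1.2 kb stretch between your primers. That is a modest demand, and this procedure should meet it comfortably.

The step most likely to damage DNA is the ten minutes at 95 °C, which separates the strands and causes some depurination and nicking. That would matter for native reads tens of kilobases long, but in a buffered solution most stretches of 1.2 kb should survive, and the polymerase is happy with single-stranded template. Nucleases have little opportunity, since the sample goes from frozen into proteinase K digestion. The final heating then inactivates the protease before it can attack your polymerase.

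Quantity is also on your side. An adult has roughly a thousand somatic nuclei plus a substantial germline, so a fifth of the lysate should contain several hundred to a thousand or more copies of the locus. Even with imperfect recovery, losing one allele of a heterozygote by chance is very unlikely. In a 25 µL reaction, the lysate adds only 0.2 mM magnesium and less than 0.04% of each detergent, which a high-fidelity enzyme should tolerate.

Because dpy-10 encodes a cuticle collagen, you might wonder whether dumpy, roller and normal worms will lyse unequally and favour one guide's alleles. Their cuticles do differ, but freezing followed by an hour of protease and detergent should open all of them. Each worm also has its own tube and barcode, so a somewhat lower yield would not change its genotype, and both of its alleles go through the same lysis. A deletion that removes a primer site would be invisible, but that is a limit of the amplicon, which gentler extraction would not alter. Your unedited worms and blanks will show general amplification failure or contamination.

I'm confident this lysis is suitable for full-length reads of a 1.2 kb product. Go ahead with it as written.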